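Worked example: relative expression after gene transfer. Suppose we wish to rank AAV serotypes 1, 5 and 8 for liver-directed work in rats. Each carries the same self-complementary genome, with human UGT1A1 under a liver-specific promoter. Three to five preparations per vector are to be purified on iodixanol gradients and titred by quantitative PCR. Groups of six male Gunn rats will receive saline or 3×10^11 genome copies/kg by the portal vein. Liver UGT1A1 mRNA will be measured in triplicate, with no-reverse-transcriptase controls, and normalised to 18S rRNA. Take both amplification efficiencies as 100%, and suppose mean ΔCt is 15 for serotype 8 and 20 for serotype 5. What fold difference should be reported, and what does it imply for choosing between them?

I start with the arithmetic. At 100% efficiency each cycle is a doubling, and a lower ΔCt means more transcript relative to 18S. The difference is five cycles, so the ratio is 2^5, or 32, in favour of serotype 8. Could anything other than vector performance produce a gap that large?

My first thought is dose, because the hairpins in self-complementary genomes can bias qPCR titres. But both capsids carry the same genome, so that bias should largely cancel. Differences between preparations might plausibly leave an error of roughly twofold, which could shift the estimate but falls far short of erasing a 32-fold gap, particularly with several preparations per vector.

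I also wonder whether vector DNA carried into the RNA could be counted as transcript. It would have to supply most of the serotype 8 signal to explain the result, and the no-reverse-transcriptase controls would show that plainly. If they come up at least five cycles later than the samples, DNA contributes about 3% or less.

Finally, I consider whether mRNA is a fair basis for choosing. It combines delivery, uncoating and transcription, so it cannot tell me which step differs or what fraction of hepatocytes is transduced. However, the promoter, transcript and encoded enzyme are identical, and expression in liver is the very thing we want to rank. Provided the livers are collected at the same time, after expression has settled, the comparison is appropriate.

I would report about 32-fold higher normalised hepatic UGT1A1 mRNA with serotype 8 than with serotype 5, which reaches about 3% of the serotype 8 level. I would choose serotype 8 over 5 for liver work in male Gunn rats at this dose and route. That does not imply 32-fold greater bilirubin lowering or the same ranking in humans, and placing serotype 1 requires its own ΔCt.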